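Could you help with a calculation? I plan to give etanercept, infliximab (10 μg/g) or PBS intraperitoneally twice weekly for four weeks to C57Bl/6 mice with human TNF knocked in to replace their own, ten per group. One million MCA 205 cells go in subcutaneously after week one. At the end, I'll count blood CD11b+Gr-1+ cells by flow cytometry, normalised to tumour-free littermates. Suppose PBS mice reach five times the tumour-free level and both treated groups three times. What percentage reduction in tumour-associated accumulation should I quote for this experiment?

Tumour-associated accumulation is the excess above the tumour-free level. With that level set to 1, the excess is 4 in PBS mice and 2 in each treated group.

One concern is whether the drug runs out. A dose of 10 μg/g gives a 20 g mouse about 200 μg, or roughly a nanomole, whereas circulating TNF amounts to far less than a picomole at any moment. With half-lives of days, twice-weekly dosing should maintain a large excess. Antibodies against the drugs could shorten exposure late on, but that would limit efficacy without changing the calculation.

Human TNF might also substitute imperfectly for mouse TNF, particularly at mouse TNFR2, shifting tumour growth or myeloid accumulation. However, all groups and their tumour-free littermates share the knock-in, and the fivefold rise shows a substantial response. This affects extrapolation to other mice, while leaving the internal comparison intact.

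The figure to quote is (5 − 3)/(5 − 1), a 50% reduction in tumour-associated CD11b+Gr-1+ accumulation for each drug relative to PBS. The alternative, (5 − 3)/5 or 40%, describes the reduction in total circulating CD11b+Gr-1+ cells, including the normal baseline.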